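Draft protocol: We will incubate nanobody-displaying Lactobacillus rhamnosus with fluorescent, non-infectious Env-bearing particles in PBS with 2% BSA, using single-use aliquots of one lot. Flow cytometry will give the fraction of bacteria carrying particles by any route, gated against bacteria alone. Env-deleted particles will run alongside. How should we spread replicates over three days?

Comments: Stock drift between days is the obvious concern, but single-use aliquots cover that.

I paused over the Env-deleted tube, because a blank with activity of its own shrinks any effect measured against it. Cells in collagen can drift outward even in supposedly uniform attractant, so subtracting that control can understate their steering. Likewise, Env-deleted particles can outstick Env-bearing ones, probably through producer-cell glycoproteins binding bacterial lectins. Adding 50 mM methyl-α-D-mannopyranoside suppresses this when the nanobody's contribution is wanted.

You, however, want capture by any route, and your baseline contains no particles. Natural adhesion belongs in your answer, and sugar could remove some of it. Keep your buffer.

1. Grow an independent culture each day.
2. Incubate 3 × 10⁷ washed cells per tube for 4–5 hours at 4°C.
3. Wash, fix and gate as drafted.
4. Report the mean and spread of Env-bearing capture across cultures, listing Env-deleted values separately.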